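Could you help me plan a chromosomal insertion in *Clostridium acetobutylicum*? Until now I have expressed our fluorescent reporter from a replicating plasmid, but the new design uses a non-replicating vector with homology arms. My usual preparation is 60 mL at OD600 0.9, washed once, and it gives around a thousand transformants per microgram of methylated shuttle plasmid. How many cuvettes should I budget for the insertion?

Improve the cells before multiplying cuvettes. Integration requires a rare recombination event after uptake, so your present preparation will probably give empty plates.

The main change is to collect cells at OD600 0.2–0.25. Grow 320 mL in anaerobic 2×YTG, about five times your usual volume, to make up the biomass. Spin cold in six tubes and wash twice in ice-cold anaerobic sucrose-phosphate buffer, using 40 mL and then 15 mL per pellet. Take everything up in 1.6 mL and add DMSO to 10%, in which spare aliquots reportedly keep at −80°C.

For each 4 mm cuvette, use 590 µL of cells and at least 10 µg of Φ3T I-methylated vector. Deliver 2.0 kV at 25 µF and infinite resistance, then allow four hours or more in 10 mL of warm medium.

Efficiency can rise a thousandfold or more, yet even then you should expect only 10–20 integrants, so start with two cuvettes. Not every lab sees this benefit. First test the preparation against your old one using the shuttle plasmid and matched recovery times.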